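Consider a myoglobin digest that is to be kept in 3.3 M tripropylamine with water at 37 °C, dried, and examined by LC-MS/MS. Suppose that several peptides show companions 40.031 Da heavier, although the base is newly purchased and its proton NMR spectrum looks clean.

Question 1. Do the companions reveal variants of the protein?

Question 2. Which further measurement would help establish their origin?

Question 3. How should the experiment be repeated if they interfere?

Answer 1. The usual first move is to look for an amino acid substitution that fits, but one shift on several peptides suggests shared chemistry. Propionaldehyde, a trace impurity in tripropylamine, condenses with peptides to add exactly this mass, and the product withstands drying and acidic LC-MS. New bottles contain it too, and proton NMR can miss aldehyde that headspace GC-MS detects.

Answer 2. Incubate the same digest in a non-amine base at the same pH, and search both runs for +40.031 Da on N-termini and lysines. Companions seen only with tripropylamine implicate the reagent. Adducts in both runs point to aldehyde from somewhere else.

Answer 3. Trap the aldehyde before the peptides meet it. Bring 12 μmol n-propylamine and 131 μmol tripropylamine to about 40 μL with water, hold for 20 minutes at room temperature, and add 2 nmol of digest. This works for angiotensin II and should extend to myoglobin peptides, but inspect the new spectra in case the dose falls short. If the companions vanish, conclude that they were preparation artifacts.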